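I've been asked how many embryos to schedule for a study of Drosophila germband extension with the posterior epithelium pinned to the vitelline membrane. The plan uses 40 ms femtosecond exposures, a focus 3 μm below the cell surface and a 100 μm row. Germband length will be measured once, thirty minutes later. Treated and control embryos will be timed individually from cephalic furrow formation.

The usual worry would be variation in age, but individual timing covers that. What I notice is that a single endpoint takes a tether's survival on trust. Attachments can fail once the process of interest starts, so the treatment fades during measurement. By a different mechanism, some antibodies drop off biosensors faster after catching their antigen, and the unnoticed loss depresses the result.

Here the extending germband could pull rows free at different times. That would shrink the apparent effect and widen its scatter, and more embryos would only estimate the wrong mean more precisely.

During mesoderm invagination, anchors focused 2–5 μm deep resist and then detach, while those at the epithelium–membrane interface last. I suspect depth matters at this later stage too, although even interface anchors might tear. I'll first book a pilot focused at the interface, with kymographs across each row for all thirty minutes. I'll calculate numbers from the variation among embryos that stay pinned, allow extra for releases, and schedule full movies for every one.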